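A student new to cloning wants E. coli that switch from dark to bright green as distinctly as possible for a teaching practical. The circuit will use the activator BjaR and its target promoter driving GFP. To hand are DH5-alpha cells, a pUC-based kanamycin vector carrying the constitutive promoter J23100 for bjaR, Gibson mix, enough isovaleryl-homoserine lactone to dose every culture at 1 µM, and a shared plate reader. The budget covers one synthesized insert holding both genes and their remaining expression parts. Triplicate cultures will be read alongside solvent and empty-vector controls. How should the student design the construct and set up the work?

A distinct switch depends as much on a dark uninduced culture as on a bright induced one. Shortage of signal is unlikely to limit it, since BjaR is very sensitive to isovaleryl-homoserine lactone and 1 µM should saturate it. DH5-alpha makes no acyl-homoserine lactones, so self-induction can also be dismissed, and the empty vector will account for fluorescence from cells and medium.

The more serious risk is green that owes nothing to the inducer. J23100 is strong and pUC has a very high copy number, so transcription running past bjaR could enter GFP directly. Abundant BjaR might also activate its promoter somewhat without ligand, or misfold and burden the cells. Either route to leakage would produce the same glowing solvent control, and the planned comparisons could not say which was responsible. With only one insert affordable, both are better prevented in the design than diagnosed afterwards.

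The vector fixes the promoter for bjaR, but the ribosome binding site remains a free choice. Weakening it carries some risk of a dimmer induced state, although many gene copies and saturating ligand should leave enough active protein. The target promoter comes from Bradyrhizobium and may be only modestly active in E. coli, which argues for keeping GFP translation strong. The resulting fold change cannot be predicted with confidence.

The student should therefore order one insert with Gibson overlaps, placing codon-optimized bjaR behind J23100 with a weak ribosome binding site such as B0033, followed by a strong double terminator such as B0015. After that come the bjaI promoter with its BjaR binding site intact, a strong ribosome binding site such as B0034, superfolder GFP and a different final terminator. Once a clone is sequence-verified, triplicate early exponential cultures can receive inducer or solvent alongside the empty vector, with the switch judged from background-subtracted fluorescence per unit optical density over about six hours.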